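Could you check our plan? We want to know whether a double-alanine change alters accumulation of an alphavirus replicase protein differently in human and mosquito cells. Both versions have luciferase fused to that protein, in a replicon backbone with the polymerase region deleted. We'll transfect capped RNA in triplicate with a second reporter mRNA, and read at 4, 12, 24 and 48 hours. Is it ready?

Unequal transfection is the usual objection, but your second reporter lets you correct for it.

Your design does resemble one that misleads. When a disadvantaged genome is repeatedly copied, rare versions without the disadvantage can crowd it out. A replicating double-alanine mutant can give way to wildtype in one host within 48 to 72 hours, faking a host difference that takes RNA sequencing to expose.

That requires RNA molecules to leave descendants. Yours encode no polymerase, so they are only translated and degraded, and no rare variant can multiply. The light comes from the constructs you delivered.

Run it as written, without sequencing recovered RNA. Normalise to the second reporter, and compare mutant with wildtype within each line at each time.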